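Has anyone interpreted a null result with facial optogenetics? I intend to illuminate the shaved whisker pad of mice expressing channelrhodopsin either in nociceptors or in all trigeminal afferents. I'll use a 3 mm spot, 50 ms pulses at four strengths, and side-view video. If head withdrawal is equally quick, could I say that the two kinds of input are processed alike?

You would be generalizing from a single, sudden time course. Sharp onsets align firing across cell types, and may leave no room for one to temper another.

At the paw, comparable lines differ more under gradual light, perhaps because touch input inhibits nociceptive signaling. Whether the face does the same needs checking, but your design could understate a real difference.

Waveform is an experimental variable, so test a ramp alongside the pulses before claiming equivalence. Try a linear 15 s rise, identical for both lines and piloted to move the faster one in 1–2 s. Give at least seven per mouse, counterbalanced with pulses, and confirm on video that the pad stays lit. Compare each animal's median and SD/mean. If the face resembles the paw, individual pan-sensory mice should vary more from trial to trial.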